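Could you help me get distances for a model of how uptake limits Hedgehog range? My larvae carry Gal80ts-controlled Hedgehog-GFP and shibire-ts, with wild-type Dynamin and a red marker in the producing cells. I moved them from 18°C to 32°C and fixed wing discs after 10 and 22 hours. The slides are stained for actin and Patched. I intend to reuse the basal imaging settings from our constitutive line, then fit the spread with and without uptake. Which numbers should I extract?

Change the acquisition before fitting anything. Your settings come from tissue that held a gradient before the block, where basal accumulation may represent old protein or a greater dose. Your new larvae began expression and the block together. Expect puncta weighted toward the apical side, with some basolateral ones and no basal membrane buildup. Basal images would give your model an unrepresentative fraction of the protein.

1. Complete the controls. You need uninduced discs, unblocked discs induced for matching times, and blocked constitutive discs. Fix quickly, because handling at room temperature may restore some uptake.
2. Acquire the whole epithelium and lumen in roughly 0.5 µm steps. Inspect XZ projections before selecting planes, and identify any expressing peripodial cells overhead. Continuous basal label in induced discs should prompt a check for leakage at 18°C.
3. Tune intensity and size cutoffs until uninduced discs yield few objects, beginning at 0.03 µm³.
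4. Verify the block against actin and Patched in orthogonal sections. Roughly nine in ten particles or more should be surface-associated, and cytoplasmic Patched-positive ones should be absent.
5. Calculate the shortest 3D distance from every particle to the red source. Bin the distances and normalize to each disc's total before averaging.
6. Extract each disc's median, 90th percentile and fraction inside the high-Patched stripe, which is about 8 µm wide. Compare genotypes at matching times. The block may extend the tail by a few micrometres while barely moving the median, so give the model both.

These expectations rest on few discs, and the apical bias is qualitative, so check that they hold across your own specimens. Your fit will describe accumulation of a tagged, Gal4-driven protein. It cannot establish an apical transport route, particularly as fixation can destroy thin basal protrusions.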